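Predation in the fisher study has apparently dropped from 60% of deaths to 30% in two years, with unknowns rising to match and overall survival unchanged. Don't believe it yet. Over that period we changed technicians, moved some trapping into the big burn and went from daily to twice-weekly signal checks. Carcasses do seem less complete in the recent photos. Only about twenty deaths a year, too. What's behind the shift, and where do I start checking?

Most likely, slower carcass recovery is turning predation deaths into unknowns. Twice-weekly checks give scavengers and decay up to three extra days, which fits the less complete remains and unchanged survival. Chance could contribute too, since 12 of 20 versus 6 of 20 gives a p-value of about 0.1.

I'd check in this order:

1. Plot carcass completeness and unknown status against days from last live signal to recovery. If unknowns cluster at long delays in both periods, restore daily checks or use satellite mortality alerts, aiming for recovery within 24 hours.

2. Have both periods' photos and notes rescored blind to date and technician, using written criteria. If the gap closes on rescoring, the technicians were applying different standards, and you should use the new scores throughout.

3. Compare deaths inside and outside the burn. If the shift persists outside, the burn isn't the main explanation. If it's confined to the burn, check access delays before inferring different predators or scavengers.

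The changes overlap, so this sample may not separate them. In that case, send stored remains for necropsy and swab wounds and collars for predator DNA, looking for bruising to distinguish killing from scavenging. If eagles hunt the burn, have the mouths checked before skinning and any feathers identified, since an animal that bit back may retain them after its wounds are eaten, though this is untested in fishers. Until then, report recent predation as at least 30% of deaths, with an upper bound that includes all unknowns, and don't call it a decline.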